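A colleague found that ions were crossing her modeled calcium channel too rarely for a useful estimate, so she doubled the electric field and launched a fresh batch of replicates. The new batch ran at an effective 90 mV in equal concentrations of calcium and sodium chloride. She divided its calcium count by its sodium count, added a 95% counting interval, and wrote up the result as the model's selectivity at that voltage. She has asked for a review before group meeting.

Check the effective voltage of the counted runs first, meaning the scaling factor times the field times the box height. Raising the field becomes a problem when it drives the pore toward 200 mV, where calcium's block of sodium can fail in simulation and the ratio can fall to about one. Her doubled field reaches only 90 mV, within the recommended range of about 100 mV or less. She has also stated the voltage and the uncertainty. Her analysis is appropriate, and she can present it as written.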